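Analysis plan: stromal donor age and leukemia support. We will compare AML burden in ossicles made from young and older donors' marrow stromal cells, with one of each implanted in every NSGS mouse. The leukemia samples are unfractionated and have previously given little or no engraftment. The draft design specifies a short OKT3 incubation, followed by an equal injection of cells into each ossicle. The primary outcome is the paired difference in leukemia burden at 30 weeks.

Delivery will be changed to a single intravenous injection. With OKT3 as the only T-cell control, injection into ossicles can allow patient T cells to expand and cause graft-versus-host disease before slow leukemia establishes. Pairing cannot protect against this, because an early euthanasia cuts short both measurements. Circulating AML colonizes established ossicles about as well as locally injected AML, without irradiation. The outcome will therefore reflect both homing and growth.

1. Ossicles will mature for 4–8 weeks.
2. Leukocytes will receive 1 µg OKT3 per million cells for 15–30 minutes and will not be washed.
3. Each mouse will receive 0.4–1.0 million cells intravenously. A group without ossicles will measure the contribution of the human niche.
4. Weight and clinical signs will be recorded regularly. Blood will be stained monthly for human CD45, CD3, CD33, CD34 and CD14.
5. Engraftment will mean at least 1% human CD45-positive cells bearing CD33, CD34 or CD14. At least 1% bearing CD3 will be scored separately as T-cell expansion and will trigger closer welfare checks.
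6. At about 30 weeks, or an earlier humane endpoint, each ossicle and the mouse marrow will be analyzed separately. Negative blood will not count as failure, since weak grafts live mainly in ossicles. Early harvests will be reported with their causes.
7. Patient mutations will be confirmed in sorted blasts, and variant allele frequencies compared between input and replicate mice. Older-minus-young differences in burden will then be summarized for each patient, with samples that fail to engraft also reported.

If equal local doses prove essential, we will physically deplete T cells or purify blasts first.

Support for this route choice is limited, and findings vary between laboratories. We will check it beforehand by following CD3 and ossicle engraftment with one of our weak samples, since vigorous AML can conceal surviving T cells.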